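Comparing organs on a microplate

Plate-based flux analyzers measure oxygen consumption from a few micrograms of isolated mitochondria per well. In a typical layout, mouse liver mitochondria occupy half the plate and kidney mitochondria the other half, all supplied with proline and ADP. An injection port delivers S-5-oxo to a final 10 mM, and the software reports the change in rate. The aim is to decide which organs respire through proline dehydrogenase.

Assign wells from each organ to tetrahydro-2-furoic acid (THFA) at 2, 5 and 10 mM, with proline at 5 mM throughout, and compare them with vehicle wells. Base your conclusion on this series, since THFA inhibits proline dehydrogenase in both organs.

An S-5-oxo injection alone slows liver mitochondria while kidney mitochondria carry on almost unaffected, falsely suggesting that kidney does not use the enzyme. A responding liver well shows only that the compound is active in liver. If kidney wells slow progressively with THFA, their respiration involves the enzyme despite their resistance to S-5-oxo.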